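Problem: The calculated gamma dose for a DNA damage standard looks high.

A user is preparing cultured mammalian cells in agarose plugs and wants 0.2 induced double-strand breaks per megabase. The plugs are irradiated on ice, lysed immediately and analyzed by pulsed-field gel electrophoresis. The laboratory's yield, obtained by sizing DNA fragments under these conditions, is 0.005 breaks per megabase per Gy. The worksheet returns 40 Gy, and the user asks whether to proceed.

Break yields give the wrong dose when they are used to predict a marker that does not match breaks one for one. In C. elegans mid-pachytene nuclei, for example, expect only about a third as many induced RAD-51 foci at one hour as standard yields imply. Here both the yield and the target refer to physical breaks measured from fragment sizes. No focus has to form, and the cold suppresses repair, so the usual calculation stands.

Proceed with dose = target / yield = 0.2 / 0.005 = 40 Gy. Tens of Gy are routine for this assay. Divide by the current dose rate to set the timer, keep the plugs cold throughout, and transfer them straight into lysis buffer. Run an unirradiated plug and size markers alongside, then subtract the background breakage.

Do not apply a threefold correction. That figure concerns worm foci, and even there laboratories have mixed results and should check it by counting. For this standard, simply confirm on the first gel that the induced break frequency is near 0.2 per megabase.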